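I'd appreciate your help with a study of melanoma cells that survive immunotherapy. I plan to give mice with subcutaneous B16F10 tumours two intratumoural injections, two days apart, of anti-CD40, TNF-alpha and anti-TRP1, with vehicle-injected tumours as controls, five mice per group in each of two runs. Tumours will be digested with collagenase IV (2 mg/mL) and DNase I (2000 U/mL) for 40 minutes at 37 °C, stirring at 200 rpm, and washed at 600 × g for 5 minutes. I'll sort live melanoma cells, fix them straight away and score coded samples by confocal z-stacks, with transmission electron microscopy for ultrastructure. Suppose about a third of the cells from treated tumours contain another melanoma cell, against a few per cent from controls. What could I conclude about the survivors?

The readout responds to one cell lying inside another, so the first question is whether preparation could create that arrangement. Detachment can trigger entosis, but complete engulfment generally takes hours, compared with 40 minutes of stirred digestion and a brief spin. Identically handled controls show only a few per cent. Treated cells would have to engulf about ten times as often in that short window, which is unlikely. Adhering doublets would be distinguished by z-stacks and electron microscopy.

A similar image could come from macrophages eating antibody-coated melanoma cells, or from melanoma cells eating corpses. Either could occur without any survival strategy. However, sorting for melanoma cells with CD45 exclusion should remove macrophages, and ultrastructure can distinguish intact inner cells from apoptotic remains.

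The supported conclusion is that melanoma cell-in-cell structures are strongly enriched, roughly tenfold, among the recovered survivors, and most probably formed in the tumour. Sections would confirm their frequency in situ, since digestion and sorting can favour some cells. The result does not distinguish induction from preferential survival, or show that enclosure protects the inner cell. That would require showing that inner cells resist killing, emerge and regrow.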